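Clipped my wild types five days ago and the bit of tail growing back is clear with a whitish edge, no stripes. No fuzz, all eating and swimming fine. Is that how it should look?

Yes, that's normal for five days. The whitish edge is the blastema and its covering skin, where growth happens, and new fin stays clear because pigment lags behind. At about 28 °C, expect roughly this:

1. By the end of the first week, faint new rays extend into the clear tissue.
2. By two weeks, much of the length is back and pigment is filling in.
3. By three to four weeks, the fin is about full size, though the stripes can take longer to sharpen.

Keep feeding and housing them as usual. You'd only need to isolate a fish and call the facility vet for cottony tufts, spreading redness or a ragged edge that recedes. If you need another clip, wait until at least two weeks after the first.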